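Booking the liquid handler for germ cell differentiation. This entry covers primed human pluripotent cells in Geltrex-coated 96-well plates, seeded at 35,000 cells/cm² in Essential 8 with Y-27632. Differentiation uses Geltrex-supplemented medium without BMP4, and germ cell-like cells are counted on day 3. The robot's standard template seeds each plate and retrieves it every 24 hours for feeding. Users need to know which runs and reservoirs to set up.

The template's first feed falls at 24 hours, when introducing matrix produces epiblast-like or amniotic cysts lacking germ cell-like cells.

1. Book an extra run 2.5 hours after seeding to dispense cold-mixed 4% Geltrex medium, because early exposure lets germline and amnion-like cells develop together.
2. Put 10 µM Y-27632 in that reservoir, because recently dissociated cells still need it.
3. From 24 hours, dispense Geltrex medium daily without inhibitor, since the cells have recovered.
4. Compare 2, 12 and 24 hours for unfamiliar lines, because the optimum is unproven.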